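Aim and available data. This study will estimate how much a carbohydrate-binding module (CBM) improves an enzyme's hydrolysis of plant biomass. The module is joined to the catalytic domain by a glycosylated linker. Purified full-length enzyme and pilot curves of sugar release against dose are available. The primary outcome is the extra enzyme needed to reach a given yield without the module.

Planned analysis. We will compare full-length enzyme with two truncations, one retaining the linker and one lacking it, because a leftover glycosylated linker can impair biomass hydrolysis and inflate the apparent CBM benefit severalfold. The shorter construct will end a few residues past the last catalytic-domain helix, since cutting tightly risks destabilizing it. Using molar doses D at equal yield and time, we will report D(domain alone)/D(full-length) as the net benefit of module plus linker. Published evidence is mixed, so we will test for a penalty by checking whether D(domain plus linker)/D(domain alone) exceeds one beyond its uncertainty.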